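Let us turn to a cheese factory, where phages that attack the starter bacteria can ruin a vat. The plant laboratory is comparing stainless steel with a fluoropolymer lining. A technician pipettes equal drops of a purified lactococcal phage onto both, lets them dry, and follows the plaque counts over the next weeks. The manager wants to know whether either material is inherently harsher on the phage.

Picture those drops from above. On the fluoropolymer, the liquid beads and leaves its phage crowded together. On clean steel, it spreads. Crowded deposits stay infectious longer, and a tenfold difference in crowding can shift survival severalfold, so this design mixes geometry with chemistry.

What you must equalize is infectious units per area actually wetted. Photograph the footprints against a scale, and choose a density several logs above detection. If you can, spread the same dose and volume over the same marked area. If the liquid retracts, set each concentration to target density times footprint divided by drop volume, and report the differing doses and drying times. Run a tenfold lower density too.

Now, at constant temperature and humidity, find when each series reaches a common detection limit, and plot that time against density on logarithmic axes. Separate curves suggest a material effect beyond spreading.

We are extrapolating from glass and coated glass here, so check on steel that two different doses at equal density last about equally long. Milk residue would need its own test.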